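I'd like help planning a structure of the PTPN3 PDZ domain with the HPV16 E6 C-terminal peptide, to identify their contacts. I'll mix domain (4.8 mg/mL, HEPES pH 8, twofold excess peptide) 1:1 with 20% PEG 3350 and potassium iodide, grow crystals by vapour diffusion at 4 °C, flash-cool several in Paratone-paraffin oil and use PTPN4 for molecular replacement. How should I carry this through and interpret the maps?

Let's first check that we should be crystallising a complex. For a domain of roughly 11–12 kDa, 4.8 mg/mL is about 0.4 mM, with 0.8 mM peptide. Mixing halves both before the drop concentrates again. Even with a dissociation constant of tens of micromolar, most grooves should be occupied, and an oil cryoprotectant is unlikely to extract this very polar peptide.

Next, what differs between our crystal and the search model? PTPN4 is a close relative, so it should phase well, but its side chains and any bound ligand could bias our maps. If we remove its peptide and waters and trim differing side chains, new density in the groove will come from our data. At around 2–2.5 Å, residual bias is unlikely to invent a continuous peptide with the right side chains.

Our crystal also differs from the complex in solution by having iodide and lattice neighbours. Iodide can be mistaken for water or part of a side chain, but its strong density and anomalous signal should identify it. Packing may position the peptide's flexible upstream residues, although it is unlikely to rearrange the anchored C terminus. We can inspect symmetry mates and compare any independent copies.

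So we can proceed as planned. We screen around the PEG and iodide condition, remove adhering liquid in the oil, flash-cool, and collect complete data with Friedel mates kept separate. After molecular replacement, we rebuild and refine the protein, place iodides using an anomalous difference map, then build the peptide into difference density and confirm it with an omit map. We expect class I binding, with the terminal ETQL extending the sheet alongside β2, the carboxylate held by backbone amides of the binding loop, leucine in the hydrophobic pocket, and threonine at −2 hydrogen-bonded to the α2 histidine. We report contacts only for well-defined residues, flagging any that involve iodide or lattice neighbours.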